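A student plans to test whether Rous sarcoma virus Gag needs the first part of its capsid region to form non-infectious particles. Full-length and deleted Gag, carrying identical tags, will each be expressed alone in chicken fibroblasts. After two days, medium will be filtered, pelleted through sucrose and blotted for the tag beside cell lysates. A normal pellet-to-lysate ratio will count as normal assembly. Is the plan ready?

One might fear that the deletion removes the antibody's binding site, but both proteins are detected through the same tag.

The weakness lies in equating everything recovered with one particular structure. When several sources feed a total, assigning it all to one inflates that source, most severely when its true share is small. Plant physiologists meet this when they feed maize leaves labelled carbon dioxide: the final amount of labelled malate overstates the photosynthetic pool, probably because other pools slowly take up label too.

Here the total is sedimented Gag, and the unwanted contribution would be protein shed on vesicles. The student could report normal assembly for a mutant that builds nothing.

That is a suspicion for this avian protein, drawn from a single HIV-1 example. Without its capsid N-terminal domain, HIV-1 Gag can produce a strong pellet band, even on a Coomassie gel, yet no recognisable particles. Shed membrane is probably responsible.

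The plan therefore needs electron microscopy. Add empty-vector cultures, fix cells at harvest, and section every construct, including any whose ratio looks normal. Spherical buds and free particles would support assembly. A band accompanied only by dense membrane patches would suggest a defect, and calls for imaging the pellet. Until particles are seen, report only that the mutant is released in pelletable form.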